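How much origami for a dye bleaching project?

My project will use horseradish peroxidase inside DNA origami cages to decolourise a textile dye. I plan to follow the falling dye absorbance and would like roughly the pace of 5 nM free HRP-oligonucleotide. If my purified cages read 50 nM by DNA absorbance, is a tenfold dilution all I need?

That reading tells you how many cages you have, but their activity can be well above or well below that of equally concentrated free HRP. Different groups get different answers, so measure yours.

Run several cage dilutions beside the free conjugate with your own dye, peroxide and buffer. Subtract enzyme-free bleaching and take early slopes where they scale with concentration. Calculate r, the bleaching rate per mole of cages over that per mole of conjugate. You need 5 nM/r. If your stock can supply that after the other reagents go in, dilute accordingly. Otherwise, prepare a stronger stock.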